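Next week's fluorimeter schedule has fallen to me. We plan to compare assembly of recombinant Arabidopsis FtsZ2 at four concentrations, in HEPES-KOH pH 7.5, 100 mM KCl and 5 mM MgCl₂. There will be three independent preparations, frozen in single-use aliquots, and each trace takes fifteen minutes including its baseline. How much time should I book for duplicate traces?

Repeated thawing would be the obvious threat over several days, but single-use aliquots remove it. A full booking also assumes that a standard buffer suits the protein, and where it doesn't, replicates merely repeat a precipitation. Plastid FtsZ can behave that way: Physcomitrella FtsZ1-2 and FtsZ2-1 aggregate at neutral pH or raised salt, and assemble in sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol.

Mine comes from Arabidopsis, though, whose FtsZs work in conventional buffers, so the pH 7.5 recipe stands. Four concentrations, three preparations and duplicates make 24 traces, or six hours. I will book three sessions of two and a half hours, one per preparation, allowing for setup.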